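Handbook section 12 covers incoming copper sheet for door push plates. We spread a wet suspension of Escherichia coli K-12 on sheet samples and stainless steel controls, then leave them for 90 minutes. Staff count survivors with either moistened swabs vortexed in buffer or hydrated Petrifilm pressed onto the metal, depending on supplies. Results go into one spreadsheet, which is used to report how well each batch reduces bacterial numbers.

The choice of sampler is being left to the stockroom, yet on copper it can change counts 100–1,000-fold. Pressed film reads higher, probably because copper-injured cells recover on gel but do not survive swabbing and elution.

1. Split the spreadsheet by method. Pooled results could make identical batches look very different.
2. Apply each method to separate, equal areas of both metals, because sampling removes cells. Match timing, medium and incubation.
3. Plate the entire swab eluate, since hundreds of film colonies may correspond to almost none. Record blanks as below detection and the resulting gaps as lower bounds.
4. Calculate G = mean log10(film count) − mean log10(swab count) for each metal. Expect nearly zero on steel, where a large value suggests faulty collection.
5. Record G(copper) − G(steel) for every product, because this copper-specific effect varies too widely to borrow.
6. Report efficacy as mean log10(steel count) − mean log10(copper count), naming the method. Swabs better resemble standard efficacy tests, whereas film detects more recoverable cells.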